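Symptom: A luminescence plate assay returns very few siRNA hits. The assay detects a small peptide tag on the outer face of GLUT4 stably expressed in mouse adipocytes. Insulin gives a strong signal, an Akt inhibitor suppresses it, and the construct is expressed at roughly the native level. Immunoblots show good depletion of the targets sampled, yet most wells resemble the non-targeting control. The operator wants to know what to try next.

The usual remedy is to raise the siRNA dose or deplete paralogues together, but that assumes the tag would register a real defect. Tagged GLUT4 can respond normally to insulin and inhibitors while barely responding to knockdowns that disturb the native protein. Even matched expression doubles the cell's GLUT4. Test the reporter first.

1. Transfect differentiated reporter and parental cells side by side with non-targeting siRNA and siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Confirm similar depletion. Do not depend on Akt1/2, which can be silent, or Tbc1d4, which can unexpectedly lower the stimulated signal.
2. Apply 0, 0.5–1 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone weakens the response.
3. Stain parental cells with the conformation-sensitive antibody LM048 while they are live, cold and in glucose-free buffer, then fix. Look for about a fivefold insulin response and reduced staining after GLUT4 knockdown.
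4. Read the tag in reporter cells. Measure surface transferrin receptor (TfR) and total GLUT4 in both lines, since a surface/total ratio can conceal protein loss.
5. For each line, cargo and dose, divide knockdown signal by non-targeting signal. Across genes, fit reporter-line response = intercept + slope × parental response.
6. Keep the assay if the GLUT4 slope is near one and scatter matches replicate noise. If GLUT4 is flat while TfR is near one, the knockdowns work in both lines and the reporter is the likely fault. If both are flat, examine transfection and noise.

If the reporter fails, move to parental cells, because rescaling cannot recover effects lost in scatter. Repeat important negatives there in any case. Direct evidence for this fault is limited to one construct in one cell model, so let this comparison decide for your luminescent tag.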